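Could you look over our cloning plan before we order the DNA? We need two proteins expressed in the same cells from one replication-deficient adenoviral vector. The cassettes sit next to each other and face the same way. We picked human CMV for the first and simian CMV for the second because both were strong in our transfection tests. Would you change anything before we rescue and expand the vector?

Yes, keep one CMV promoter and drive the other gene with something unrelated, such as EF1α, using distinct polyadenylation signals. Although human and simian CMV are only about 61% identical, they can recombine during expansion and remove the gene between them. Three passages can be enough to lose almost all of it, while the vector continues to grow well. Evidence is limited and gives no safe identity cutoff, so also digest DNA from your final purified stock alongside the plasmid, and confirm that the first gene's band holds its strength relative to the backbone.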